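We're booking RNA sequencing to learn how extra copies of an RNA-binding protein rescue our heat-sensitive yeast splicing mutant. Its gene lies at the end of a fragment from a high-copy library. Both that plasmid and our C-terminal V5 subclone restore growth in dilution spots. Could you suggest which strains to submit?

The standard design compares the V5 strain with empty vector, but it could profile an effect the natural protein never produces. Translation from a cut-off gene into vector DNA adds a tail, and V5 may reproduce its effect. Sequence and translate both junctions first. Then spot the full-length, untagged gene, in the same backbone with native regulatory regions, beside both rescuing plasmids and empty vector. If it matches their rescue, submit it against empty vector. Otherwise, identify the suppressing allele and profile that, with untagged wild type as an additional control.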